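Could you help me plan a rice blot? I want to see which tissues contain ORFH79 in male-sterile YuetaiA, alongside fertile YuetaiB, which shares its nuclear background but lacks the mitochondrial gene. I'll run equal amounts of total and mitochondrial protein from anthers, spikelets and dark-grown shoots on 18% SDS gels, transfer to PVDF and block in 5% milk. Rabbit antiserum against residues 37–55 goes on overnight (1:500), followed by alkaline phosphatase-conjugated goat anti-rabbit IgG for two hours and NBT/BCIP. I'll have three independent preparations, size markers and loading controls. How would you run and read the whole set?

ORFH79 is a membrane-associated protein of about 9 kDa, and its first hazard comes before the gel. In sterile anthers it sits in pollen that is heading towards abortion, and during mitochondrial isolation it meets released proteases. Late harvests or slow handling could therefore make a positive tissue look negative. Stage-matched anthers collected before collapse, cold isolation with protease inhibitors, and immediately frozen tissue for total extracts keep that risk small.

Once coated in SDS, the protein moves quickly and can pass through the membrane. The 18% gel suits it, provided the run stops with the front still on the gel and transfer is brief, onto 0.2 µm PVDF with about 20% methanol.

The secondary antibody could also bind a rice protein directly. To mimic ORFH79, however, that protein would have to run near 9 kDa and appear only in YuetaiA. The shared nuclear background makes this unlikely, since such a band should also appear in YuetaiB. A secondary-only strip is an optional confirmation.

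The plan can proceed, with YuetaiA and YuetaiB adjacent for each tissue and fraction, developed together and stopped before saturation. A band near 9 kDa found only in YuetaiA, and stronger in mitochondrial than total protein, identifies ORFH79. Shared bands are background. The likeliest result is detection in all three YuetaiA tissues, since male-specific damage does not require male-specific expression. A blank total lane beside a positive mitochondrial lane reflects dilution, and tissue comparisons should use a mitochondrial loading marker.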